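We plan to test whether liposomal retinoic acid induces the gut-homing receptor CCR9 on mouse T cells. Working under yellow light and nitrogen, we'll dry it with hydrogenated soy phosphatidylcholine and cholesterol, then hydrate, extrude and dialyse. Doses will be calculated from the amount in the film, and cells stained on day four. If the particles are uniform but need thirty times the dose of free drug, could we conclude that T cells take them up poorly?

Retinoid breakdown would be most people's first thought, but your lighting and nitrogen guard against it. I'm more concerned that you count the drug before purification and use it afterwards. A particle can assemble perfectly while incorporating little of its payload, and purification then discards the remainder. The shortfall later passes for low potency.

Your hydrogenated lipid forms a rigid, saturated bilayer. If that retained only a thirtieth of the retinoic acid, you would see the whole shift even with excellent delivery, and wrongly attribute it to the cells.

For your compound this is only a suspicion, but it happens with calcitriol, another lipophilic drug. Extruded, dialysed liposomes of saturated DSPC and cholesterol retain around 2%, regardless of charge, probably because the crowded chains shut it out. With unsaturated DOPC they retain around 60%, yet have much the same size and zeta potential. Uniform particles are thus no reassurance.

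Make a DOPC batch beside yours, and quantify drug and lipid in each by reversed-phase chromatography, before extrusion and after dialysis. Replot the responses against measured dose. If loading explains the gap, it should close, and you should continue with whichever lipid holds more drug.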